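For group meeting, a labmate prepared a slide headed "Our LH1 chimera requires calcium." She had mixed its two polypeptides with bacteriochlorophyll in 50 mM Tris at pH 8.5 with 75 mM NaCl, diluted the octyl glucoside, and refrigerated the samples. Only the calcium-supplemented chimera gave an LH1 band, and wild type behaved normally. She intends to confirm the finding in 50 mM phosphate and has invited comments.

The heading is premature. Her ionic strength, half the sum of each ion's molarity times its squared charge, is 0.09 M. Delicate chimeras can lose calcium-free assembly by about 0.06 M while wild type remains unaffected. Phosphate would raise it to roughly 0.12 M and precipitate calcium. She should instead drop the NaCl, bringing it near 0.02 M, and repeat with and without 5 mM CaCl₂. Any calcium-free LH1 would overturn "requires." Little is known about how constructs differ, so she should then reintroduce salt gradually to establish her chimera's tolerance.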